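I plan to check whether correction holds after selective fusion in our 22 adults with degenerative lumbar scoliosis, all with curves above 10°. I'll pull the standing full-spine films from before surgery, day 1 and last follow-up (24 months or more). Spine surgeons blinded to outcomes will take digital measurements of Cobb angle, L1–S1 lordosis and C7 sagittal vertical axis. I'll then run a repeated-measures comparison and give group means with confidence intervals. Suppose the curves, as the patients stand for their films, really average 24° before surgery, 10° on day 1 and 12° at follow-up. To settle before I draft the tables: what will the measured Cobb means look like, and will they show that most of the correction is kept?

The true correction is 14° and the later loss is 2°, so I'm looking for anything between the standing patient and the recorded angle that could shift a group mean by several degrees.

My first thought is landmark choice. Osteophytes and degenerate endplates make the lines ambiguous, and individual Cobb readings commonly differ by roughly 3° to 5°. Across 22 patients, though, that contributes only about 1° of error to each mean, and roughly 1° to 1.5° to a difference between visits. A reader who always measures high largely cancels out when reading all three films. This could blur the 2° loss, but hardly the 14° correction.

Then I wonder what the implants do besides holding the spine. Screws and cages can obscure endplates, and they reveal that a film is postoperative despite the blinding. That might flatter the correction by a degree or two. But the same metal appears on both postoperative films, and to make even half the correction seem lost, I would need about 5° of extra bias between them. I see no reason for that if the same end vertebrae are used throughout. Digital magnification doesn't help explain such a bias either, since uniform scaling preserves angles.

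I also consider pain and guarded posture on day 1. These can change alignment, especially the sagittal vertical axis, but the stated Cobb values already describe the patients as they stand, so posture adds no further error to them.

I expect measured means close to 24°, 10° and 12°, each within roughly 1° to 2°, and they will show that most of the correction is kept: about 12° of 14°, or 86%. I would draft the tables as planned, including paired changes with confidence intervals. The lasting improvement should be clear, while the interval for the 2° loss may include zero.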